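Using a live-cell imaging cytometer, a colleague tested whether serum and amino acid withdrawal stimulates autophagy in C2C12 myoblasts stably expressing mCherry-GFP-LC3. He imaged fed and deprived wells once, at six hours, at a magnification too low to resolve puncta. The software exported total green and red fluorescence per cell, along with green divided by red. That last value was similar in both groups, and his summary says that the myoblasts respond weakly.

Both colours of this reporter can be lost through autophagy: GFP through acid quenching, and mCherry through subsequent proteolysis. Whole-cell imaging sums those signals much as a flow cytometer does. If red has fallen nearly as far as green, which is possible by six hours, a responsive cell will show an almost unchanged quotient.

His conclusion should wait until he has examined the two intensity columns. Not every lab finds early red loss, and its size needs checking on this instrument and in these cells.

If red has dropped, he should repeat the plate with myoblasts expressing mCherry-GFP without LC3, matching media and illumination. After subtracting background, he should take each well's median integrated intensity per cell and compute, one colour at a time,

R = (deprived/fed in LC3 cells) / (deprived/fed in control cells).

The corrected green loss, 1 − R(GFP), represents autolysosome formation. The corrected red loss, 1 − R(mCherry), represents degradation. If both exceed fed-well variation across at least three independent experiments and largely vanish with bafilomycin A1, the data support increased flux despite the flat quotient.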